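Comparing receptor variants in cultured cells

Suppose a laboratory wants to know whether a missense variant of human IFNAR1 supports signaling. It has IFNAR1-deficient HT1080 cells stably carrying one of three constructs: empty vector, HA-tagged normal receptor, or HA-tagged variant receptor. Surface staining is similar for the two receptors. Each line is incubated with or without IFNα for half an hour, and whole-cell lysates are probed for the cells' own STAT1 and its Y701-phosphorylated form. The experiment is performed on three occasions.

The interpretation depends on which protein the construct supplies. When STAT1 itself is transiently overexpressed, it can become phosphorylated without a functioning type I interferon receptor, so a defective variant may appear to work. This behavior is not well characterized and occurs in some systems but not others. Such experiments need untreated and receptor-null samples to establish their background.

In the present example, the construct supplies the receptor, and STAT1 remains endogenous. There is no excess STAT1 to create that artifact, and the conventional rescue analysis is appropriate.

Measure both bands within the detector's linear range and divide phospho-Y701 by total STAT1. For each line, divide the stimulated value by the unstimulated value. Where resting phosphorylation is undetectable, compare stimulated values directly. Summarize the three experiments as independent replicates.

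The normal receptor should restore clear induction, whereas empty vector should give none. A variant resembling the normal receptor supports STAT1 activation at this dose and time. One resembling empty vector has lost that function, and a consistently intermediate response indicates partial impairment.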